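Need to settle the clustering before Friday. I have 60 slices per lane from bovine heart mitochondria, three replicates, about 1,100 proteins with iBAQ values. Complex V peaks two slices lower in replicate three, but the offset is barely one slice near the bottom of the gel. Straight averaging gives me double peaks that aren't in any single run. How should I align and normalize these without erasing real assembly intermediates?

Align each lane with a nonlinear warp before averaging, since uneven migration is creating those doublets.

1. Pick five to eight anchors spanning the gel, such as complexes II, IV, III dimer, V and the main supercomplex, using median subunit profiles.

2. Map replicates two and three onto one by monotonic piecewise linear interpolation. Apply the same warp to every protein in a lane, conserving summed intensity.

3. Equalize total iBAQ between lanes, never between slices.

4. Check that complexes not used as anchors agree within half a slice, adding anchors where they don't.

5. Average, scale each protein to its maximum, and cluster by Pearson distance with average linkage. Keep unscaled profiles for abundance.

Trust intermediates that appear with partner subunits in at least two individual replicates.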